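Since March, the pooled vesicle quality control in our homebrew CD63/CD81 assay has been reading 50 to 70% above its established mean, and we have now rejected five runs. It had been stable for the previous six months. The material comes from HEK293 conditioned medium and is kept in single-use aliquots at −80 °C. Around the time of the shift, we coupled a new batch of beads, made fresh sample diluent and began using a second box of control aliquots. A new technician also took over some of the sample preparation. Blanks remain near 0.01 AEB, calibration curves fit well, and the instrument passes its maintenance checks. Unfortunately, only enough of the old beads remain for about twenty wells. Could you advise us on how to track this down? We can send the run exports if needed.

The new bead batch is my first suspect. Antibody density can affect vesicle capture differently from calibrator capture, particularly with a protein calibrator, so the QC can shift despite good curves. Next come the diluent, since detergent and protein content affect vesicle recovery, then a more concentrated second box, and finally differences in thawing, mixing or pipetting.

Before using any old beads, plot raw AEB for the QC and a middle calibrator against the date of each change. If the QC held steady while the calibrator fell, try a fresh calibrator stock first, because degraded standard inflates every result. High results from both technicians would largely clear handling.

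Next, using only new beads, have both technicians prepare both QC boxes in triplicate, in current diluent and in the old diluent or a batch remade independently from the original recipe. Include a curve in each diluent. The change that restores the old value is your likely cause. If it is the diluent, check for a large Tween-20 excess, since percent levels can raise the signal, probably by splitting vesicles into fragments that still carry both markers. If the first box is gone, substitute stored samples measured before March.

If everything stays high, use sixteen wells of old beads for a blank, four calibrators, the QC and two retained samples, all in duplicate, alongside new beads with the same preparations. Check that this leaves enough for the instrument's dead volume.

If the beads are responsible, recouple with the original antibody lot and loading, using fresh EDC. Otherwise, replace the diluent, standardize the thaw and mixing, or give the second box its own mean over ten to twenty runs, as the results indicate. Reset the target alone only if retained samples are unchanged. If they have also risen and you cannot restore performance, bridge the lots or rerun samples you need to compare on one lot.

Please send exports for the five rejected runs and about five earlier good ones, with the change dates. Hold results from accepted runs since March too, as they may share the bias.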